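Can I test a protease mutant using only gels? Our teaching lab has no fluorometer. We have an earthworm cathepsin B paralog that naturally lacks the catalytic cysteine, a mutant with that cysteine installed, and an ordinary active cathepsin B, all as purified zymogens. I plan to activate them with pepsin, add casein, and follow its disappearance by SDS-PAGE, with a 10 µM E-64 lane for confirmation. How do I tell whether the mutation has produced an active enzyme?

Gels will work, but let the comparison between mutant and unmutated parent decide. The mutant retains the paralog's other substitutions and may digest casein even in E-64, so your confirmation lane could make real activity look like contamination. It may also destroy itself during a long activation.

1. Align the paralog with active relatives. Changes in the S2 pocket or occluding loop warn that substrate preferences or CA-074 binding may differ.

2. Prepare mutant and parent identically. Include casein alone, a pepsin-only mock, unprocessed zymogen, and your active cathepsin.

3. Activate with immobilized pepsin at pH 4 and room temperature, sampling at perhaps 1, 2, 5, 10, and 30 minutes. Stop each sample with 10 µM pepstatin A, spin out the beads, and add it to casein immediately. Do not hold early samples until the series is finished. Adopt the time giving the fastest digestion.

4. Digest in citrate-phosphate buffer with 2 mM DTT, keeping pepstatin present. Try several enzyme concentrations and pH values, including pH 6, and remember that casein precipitates near pH 4.6. Stop timed aliquots in hot SDS sample buffer and estimate early rates of band loss.

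5. Run the enzymes on a gel too. The parent must have been processed and survived for its inactivity to mean anything.

6. Titrate E-64 and CA-074 from 0.01 to 100 µM with fifteen-minute preincubations. Divide each rate by that of an equally preincubated vehicle control, subtracting the casein-only rate from both. Otherwise, decay can masquerade as inhibition.

Call the mutant active if digestion reproducibly increases with processing and concentration while parent and mock stay at background. Confirm with another protein substrate and an independent preparation. Similar digestion by the parent suggests contamination, whereas weak inhibition or failed DCG-04 labeling alone does not overturn rescue. Evidence for these quirks is narrow, and your titration may show normal sensitivity.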